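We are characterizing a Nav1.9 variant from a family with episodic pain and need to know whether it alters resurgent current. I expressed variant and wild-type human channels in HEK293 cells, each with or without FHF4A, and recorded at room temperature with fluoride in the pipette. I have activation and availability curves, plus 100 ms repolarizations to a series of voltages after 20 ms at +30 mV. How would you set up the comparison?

Before comparing anything, confine the resurgence measurement to the first several milliseconds of repolarization. With an A-type FHF, wild-type resurgence peaks at approximately 2 ms. The nondecaying current that emerges over tens of milliseconds occurs without FHF and is probably window current. A variant that merely enlarged it could look more resurgent by whole-sweep maximum, yet less resurgent after end-of-step subtraction.

For each genotype, lay normalized FHF4A traces over FHF-free ones to identify the added hump. Set common limits that exclude most of the control tail and stop short of the slow component. Try opening at 4 ms, or earlier if tails permit, but inspect the variant's controls because it may close more slowly.

Express the greatest leak-subtracted inward current inside those limits as a percentage of the cell's peak transient current, deducting nothing for late current. Compare genotypes across voltages, especially around −85 mV.

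Then record 1 s repolarizations and present the final current as a second outcome. Check its shape against activation(V) × availability(V) × (V − Erev), using curves from the matching genotype and FHF condition.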